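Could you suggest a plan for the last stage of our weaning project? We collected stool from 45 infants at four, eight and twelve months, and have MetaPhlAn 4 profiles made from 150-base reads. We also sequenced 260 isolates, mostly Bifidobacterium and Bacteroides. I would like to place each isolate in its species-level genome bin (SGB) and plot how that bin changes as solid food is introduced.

With 260 genomes, you can afford to put every one through MetaPhlAn itself. Its marker genes may place a whole bin's isolates under a different SGB from their nearest whole-genome match, even within one database release. You would then plot an empty trajectory, or another bin's.

Get provisional labels with FastANI against your release's SGB centroids, taking the best hit above 94% identity and 30% aligned fraction. Next, use ART to simulate 150-base reads at tenfold coverage from each genome separately, however good its match. Profile these with the version, database and settings used for the infants.

Compare the labels bin by bin. Keep agreements, adopt MetaPhlAn's label where it consistently differs, and settle mixed bins isolate by isolate. Genomes that missed the cutoffs also take their MetaPhlAn label, so drop only those that neither tool places. Save both labels, and join on the printed identifier with any group suffix intact.

If an isolate cannot be detected from its own reads, mark its trajectory as unknown instead of drawing it at zero.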